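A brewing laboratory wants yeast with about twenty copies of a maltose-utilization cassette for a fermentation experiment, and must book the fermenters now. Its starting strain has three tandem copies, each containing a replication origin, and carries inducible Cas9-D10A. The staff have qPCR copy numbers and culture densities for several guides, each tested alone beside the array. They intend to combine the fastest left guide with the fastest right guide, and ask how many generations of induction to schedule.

The schedule depends on the pair's rate, so begin with how that rate arises. A fork meets a nick, breaks and sometimes restarts in the wrong repeat, adding copies. If the average gain per generation is r, then after g generations the mean copy number is N = N0 + r × g. Reaching twenty from three takes g = 17 / r.

If the flanks acted independently, r would equal rL + rR, and the two fastest guides would win. They interact, however, so write r = S × (rL + rR), where S is the synergy. For two strong nicks, S can fall below one, and expansion can fail entirely. For a strong nick with a moderate one, it can be around two or three.

Now call the strong solo rate a. Two such guides may deliver less than 2a. A partner at a/2, with S = 2, delivers 2 × 1.5a = 3a. Adding the best solo rates can therefore both select the slower pair and book the fermenters too early. S rests on few tested pairs and varies with context, so it must be measured.

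1. Keep the strongest guide, and choose an opposite-flank partner with a third to half of its solo rate. Try a weak partner too, since even a nearly inactive one can help greatly.
2. Test each pair, each guide alone and a no-guide control in the final strain, because position changes strength. Induce at least three cultures apiece for about three days.
3. Compute g = Σ log2(final density / initial density) across passages, and r = (final copies − initial copies) / g from qPCR.
4. Compute S, and test the interaction by two-way ANOVA with multiple-comparison correction.
5. Choose the largest r, since a small denominator can inflate S. If gains stall, try weakening one flank.
6. Schedule 17 / r generations, checking along the way that the rate holds.

The result is a population mean. Verify individual clones with long reads and select them by maltose fermentation, which may peak below twenty copies.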